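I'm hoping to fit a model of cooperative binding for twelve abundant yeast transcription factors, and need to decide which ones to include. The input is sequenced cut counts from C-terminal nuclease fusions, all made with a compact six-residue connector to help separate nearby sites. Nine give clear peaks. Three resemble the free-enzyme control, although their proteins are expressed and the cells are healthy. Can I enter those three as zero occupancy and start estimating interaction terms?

A cut count depends on both occupancy and the nuclease's access to DNA from its attachment point. With six residues, a bound factor whose C-terminus is held away from DNA could look empty. Entering zeros would build that possible tagging failure into your interaction terms.

1. Treat the three as missing data for now.
2. Remake them with the standard linker of about 33 residues, retaining the triple FLAG. Try the N-terminus if they stay silent.
3. Check for calcium-dependent smearing at about 2.5 minutes against free nuclease, then sequence digests of 10–60 seconds.
4. Scale end counts by genome size divided by mapped fragments, and subtract the equally scaled control.
5. Derive each factor's single-site profile from isolated, oriented motifs before fitting pairs. One site can yield several peaks, which could masquerade as joint binding.

Do not assume the other nine gained resolution, because a flexible tail can swamp any shortening. Linker effects have been examined for few proteins, so compare the old and new strains directly. Restored cleavage would show that the zeros came from the construct.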